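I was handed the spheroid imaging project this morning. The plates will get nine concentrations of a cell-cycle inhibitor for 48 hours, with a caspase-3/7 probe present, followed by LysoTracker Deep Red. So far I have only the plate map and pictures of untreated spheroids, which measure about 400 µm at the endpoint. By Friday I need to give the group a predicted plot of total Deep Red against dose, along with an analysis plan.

My first instinct is that stressed cells accumulate lysosomes, so the signal should climb until they die. But what am I adding up? The dye sits in the living outer layers. Arrested spheroids will have less of that tissue than growing controls, and a little extra brightness won't compensate. I'll draw a decline resembling an ATP curve.

I also mustn't anchor its midpoint to caspase activation. Lost growth can pull it severalfold lower, or create a separate first step.

I'll use 20 nM dye and fix the reading time once uptake flattens, at roughly eight hours. I'll divide totals by vehicle and find the halfway dose for each drop. I want mean intensity and shape too, since small, intact, bright spheroids suggest arrest, whereas dim, caspase-positive ones suggest death.

The evidence covers few models, so I'll finish with ATP in the same wells and look for EC50 values within twofold. I need spare wells for starting ATP as well. Where final ATP crosses that value, I'll tentatively mark the onset of net killing.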